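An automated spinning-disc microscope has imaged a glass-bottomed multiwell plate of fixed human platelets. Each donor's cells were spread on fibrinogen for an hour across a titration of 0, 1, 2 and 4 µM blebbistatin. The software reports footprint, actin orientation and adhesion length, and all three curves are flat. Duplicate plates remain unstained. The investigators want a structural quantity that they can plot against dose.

Consider how the signal arises. Fluorescence reflects labelled molecules, blurred over roughly 250 nm. Length and orientation describe a structure's outline, which little myosin activity can maintain. Mild inhibition instead loosens its contents, so a useful measure must relate signal to resolved size.

For an actin bundle, the integral I of a background-subtracted transverse phalloidin profile scales with filament content. Dividing by the full width at half maximum, w, gives the packing index I/w. Ordinary blur dominates w for thin bundles, so use STED with 20 nm pixels. Similarly, less myosin IIA per cluster gives less light, so take the median STED cluster intensity per cell at a fixed threshold.

For vinculin, STORM supplies coordinates. DBSCAN within adhesions, starting from 17 nm and 15 points, yields clusters with N localisations and area A. Dispersal raises A and lowers N/A without requiring any change in adhesion length.

Since I and N also scale with labelling and acquisition, hold both constant and compare each dose with that donor's vehicle. A graded response is not established, so pilot it alongside micropost force measurements.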